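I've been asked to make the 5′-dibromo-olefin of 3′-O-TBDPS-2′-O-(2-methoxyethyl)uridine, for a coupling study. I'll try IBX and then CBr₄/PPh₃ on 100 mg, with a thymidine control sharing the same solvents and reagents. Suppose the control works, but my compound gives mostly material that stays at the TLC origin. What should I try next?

Wet or spent reagents would be anyone's first guess, but a successful control from the same bottles would clear them.

That leaves a structural difference near a reactive intermediate. A side group can favor a conformation in which the molecule reacts with itself, and pushing harder needn't reverse that.

My 2′-alkoxy group favors C3′-endo, as methoxy and fluoro do. Those two uridines give polar dead ends in this sequence, perhaps because the base attacks the aldehyde. For methoxyethyl this is only a suspicion, but I could burn through my supply adjusting temperatures.

So I'll try blocking N3, which brings those relatives to about 50–55% over oxidation and olefination. I'll tritylate fresh alcohol, benzoylate in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine, and detritylate. Once the imide NH is gone, I'll repeat the small run unchanged. If I'm right, I should get a mobile product with a 1:2:1 bromine pattern. If it's still polar, I'll check first that the benzoyl survived.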